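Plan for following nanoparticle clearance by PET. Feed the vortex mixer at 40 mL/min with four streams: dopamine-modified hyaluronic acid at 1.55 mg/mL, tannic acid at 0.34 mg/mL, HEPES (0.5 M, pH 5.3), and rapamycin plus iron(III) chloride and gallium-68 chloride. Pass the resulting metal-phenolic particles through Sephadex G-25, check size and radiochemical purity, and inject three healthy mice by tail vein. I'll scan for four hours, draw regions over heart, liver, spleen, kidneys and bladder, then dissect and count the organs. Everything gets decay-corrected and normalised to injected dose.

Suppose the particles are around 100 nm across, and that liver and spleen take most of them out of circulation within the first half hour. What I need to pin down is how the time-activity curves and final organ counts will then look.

My first question is whether gallium stays with the particles, since transferrin competes for it. Gallium(III) binds catechol and galloyl groups strongly, these are in large excess over the tracer, and G-25 removes small unbound species. To redraw the curves, a large fraction would have to escape during the brief circulation, which seems unlikely. Acidic lysosomes may release some later, but much of that should remain in the organ over four hours. A serum challenge would check this, and substantial leakage would show as persistent blood activity with rising bone uptake.

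I also need to allow for the 68-minute half-life. About 9% of the activity remains at four hours, so late frames will be noisier and organs should be counted promptly, but decay correction removes the downward trend.

I therefore expect the heart signal to peak immediately and fall steeply, while liver and spleen rise over roughly 30 minutes and then stay near a plateau. Particles of 100 nm are too large for glomerular filtration, so kidneys should show an early blood flush followed by low activity, with little in the bladder. Final counts should agree, with liver holding the largest total share, spleen high and possibly comparable per gram, and heart and kidneys low. PET may underestimate the small spleen relative to those counts.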